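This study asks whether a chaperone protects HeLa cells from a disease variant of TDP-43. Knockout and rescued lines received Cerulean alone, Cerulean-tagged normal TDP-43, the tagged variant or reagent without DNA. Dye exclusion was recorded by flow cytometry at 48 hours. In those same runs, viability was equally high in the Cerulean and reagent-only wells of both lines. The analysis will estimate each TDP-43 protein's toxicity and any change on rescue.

The usual first choice is to divide by viability with the tag alone, and we will do so. That ratio conceals vulnerability and rescue when the tag itself kills cells with poor protein quality control. Here, Cerulean matches reagent alone in the exact lines assayed, so it is a sound denominator and better matches the transfected populations.

For each line and replicate, we will calculate viable fraction with fusion / viable fraction with Cerulean, using tag-positive cells. We will compare these ratios between lines, attributing toxicity to the mutation only where the variant differs from normal TDP-43.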